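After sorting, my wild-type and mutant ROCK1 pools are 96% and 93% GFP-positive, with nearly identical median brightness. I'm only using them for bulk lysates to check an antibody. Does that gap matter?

No, that gap doesn't matter. With matching median brightness, 96% versus 93% amounts to roughly a 3% difference in average expression, well below what a western can resolve. There's no need to re-sort or correct for it.

Go ahead and load equal protein, around 20 µg per lane, with parental lysate alongside. Full-length ROCK1 runs near 160 kDa, or about 185 kDa if GFP is fused to it, so use a 6 to 8% or gradient gel and allow enough transfer time. Expect an endogenous band in the parental lane unless it's a knockout, which would also be your best specificity control.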